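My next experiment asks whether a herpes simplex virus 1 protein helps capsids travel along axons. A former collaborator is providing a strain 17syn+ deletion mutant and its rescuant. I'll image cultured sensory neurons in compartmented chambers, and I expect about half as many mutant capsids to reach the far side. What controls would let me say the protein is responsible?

Most people would first confirm the locus by PCR, blot for the protein and add more chambers. None of that examines the remaining genome. Supplied 17syn+ pairs can be correct at the target yet differ by about a dozen protein-altering mutations. Those mismatches come from one source, which doesn't tell us how common they are, so check your own pair.

Sequence the very stocks going into the chambers and align both to one reference. Confirm the deletion's endpoints, then list unshared substitutions, indels, large deletions and foreign segments, flagging unresolved repeats. For each variant, record its coding effect and divide supporting reads by total reads at that position. Intermediate values suggest a mixed stock.

Your rescuant is a sound control if essentially all near-fixed variants outside the deletion are shared. Otherwise, test whether independent, sequenced mutants have the transport defect while several viruses with the gene intact lack it.

Until either condition is met, report the capsid counts and say that background mutations remain a possible cause.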